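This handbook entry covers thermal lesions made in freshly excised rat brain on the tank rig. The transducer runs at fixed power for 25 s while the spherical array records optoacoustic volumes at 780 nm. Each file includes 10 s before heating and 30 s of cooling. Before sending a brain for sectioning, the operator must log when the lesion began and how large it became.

1. Convert each voxel's signal S to (S − B)/B, using its baseline median B, to remove differences in starting brightness.
2. Drop voxels that decline immediately, since they are probably limited-view artifacts. Retain those that climb first.
3. Average within 0.3 mm shells of r = √(x² + y² + (z/h)²) to suppress noise. Here z follows the beam from the focus, and h is axial over lateral focal width.
4. Log the innermost shell's downturn as probable onset. This matters most: coagulation increases scattering and probably shades the core, so selecting the brightest or fastest-rising voxels can miss it.
5. Fit A(1 − exp(−t/τ)) to sonication frames only, because cooling also lowers signal. Count a shell as lesioned if it rose above noise, its rise was interrupted, and R² < 0.95.
6. Log (4/3)πhr³ at both edges of the outermost lesioned shell, since the boundary is only coarsely known.
7. Check that unsonicated tissue stays flat, and calibrate the cutoff against sections. Results elsewhere are mixed, so the downturn may not hold on every rig.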